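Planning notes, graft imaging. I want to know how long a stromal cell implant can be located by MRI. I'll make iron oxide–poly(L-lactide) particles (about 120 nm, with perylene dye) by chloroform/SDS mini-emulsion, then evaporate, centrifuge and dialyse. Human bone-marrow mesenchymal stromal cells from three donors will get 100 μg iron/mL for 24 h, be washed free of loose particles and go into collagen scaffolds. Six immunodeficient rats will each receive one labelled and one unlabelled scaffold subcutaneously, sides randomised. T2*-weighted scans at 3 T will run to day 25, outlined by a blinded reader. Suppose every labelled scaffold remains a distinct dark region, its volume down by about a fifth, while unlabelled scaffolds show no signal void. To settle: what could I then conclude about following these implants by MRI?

A stromal cell in this experiment spends 24 hours taking particles into endosomes and lysosomes. It is then washed, detached, held in suspension and placed in collagen under the skin, where oxygen and nutrients arrive by diffusion until vessels grow in.

The loading could injure it through residual SDS or chloroform, or through oxidative stress from released iron. However, evaporation, centrifugation and dialysis remove most solvent and surfactant, and poly(L-lactide) degrades slowly, limiting iron release. Stromal cells generally tolerate this dose, so extensive immediate or delayed death is unlikely. Even substantial toxicity would defeat localisation only if the iron then left the scaffold, which the persistent dark regions argue against.

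The cell's harder period probably comes in the first days after implantation, when it may become hypoxic and die. Its particles could remain in the collagen or pass to macrophages, which immunodeficient rats retain, and would still darken the image. By day 25, the iron may therefore no longer be in a living human cell. This matters greatly for claims about survival, but little for finding the implant.

The supported conclusion is that labelled implants can be located by T2*-weighted MRI at 3 T for at least 25 days, with the unlabelled controls attributing the contrast to the label. The upper time limit remains unknown. The one-fifth shrinkage does not measure cell loss, because void volume also reflects scaffold contraction and magnetic blooming. Any further claim that the cells survived would need human-specific histology or a viability reporter.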